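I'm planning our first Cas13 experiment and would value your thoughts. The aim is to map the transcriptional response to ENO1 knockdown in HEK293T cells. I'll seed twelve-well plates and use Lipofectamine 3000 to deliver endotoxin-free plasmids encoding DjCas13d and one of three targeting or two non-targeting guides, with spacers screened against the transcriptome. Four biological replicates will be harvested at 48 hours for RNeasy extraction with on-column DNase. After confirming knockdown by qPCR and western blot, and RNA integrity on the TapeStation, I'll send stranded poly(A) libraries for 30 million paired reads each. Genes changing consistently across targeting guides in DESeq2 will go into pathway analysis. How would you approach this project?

Consider what separates a cell with a targeting guide from one with a non-targeting guide. Both receive lipid, plasmid and Cas13, so delivery stress should largely cancel. Screening spacers and requiring agreement among three guides handles most sequence-specific off-target effects. The western blot will tell us whether 48 hours is enough to deplete a fairly stable enzyme.

There is a second difference besides ENO1 loss, however. Only the targeting guides activate the nuclease, and activated Cas13 can cut bystander RNAs. This collateral activity tends to grow with target abundance, and ENO1 is among the more abundant messages in HEK293T cells. DjCas13d may be cleaner than some relatives, but we cannot assume that holds with such a plentiful target and strong plasmid expression. All three guides would share the effect, so their agreement could make an artifact look convincing.

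Would our quality checks catch it? Intact ribosomal peaks on the TapeStation exclude gross degradation, but messenger RNAs can be damaged while those peaks look fine. Poly(A) selection turns cuts into lost upstream coverage, and DESeq2 normalization hides a uniform loss while leaving uneven losses looking like regulation. The resulting stress, growth and mitochondrial signatures would be easy to mistake for a response to impaired glycolysis.

I would keep the design and add two arms. One would use DjCas13d against an irrelevant reporter expressed at roughly ENO1 levels, compared with the same reporter plus a non-targeting guide, to show what nuclease activation does by itself. The other would deplete ENO1 to a similar degree using siRNA, with its own control. Pathway analysis should rest on changes that siRNA reproduces and reporter targeting does not explain. I am unsure how much collateral cleavage we will see, but confident that the current controls could not reliably distinguish it from ENO1 biology.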